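Mouse TMC1, a membrane protein, has seven lysines outside the cell, yet a reagent that tags surface lysines labels it poorly. They probably lie against the membrane or are tied up in salt bridges. Protein that has reached the surface therefore seems not to have arrived.

Similarly, one antibody against the enzyme METTL3 stains the nuclear pool but largely misses the cytoplasmic one, although it detects both once they are unfolded on a blot. Partners or folding may conceal its site.

In each case, signal depends on access as well as amount.

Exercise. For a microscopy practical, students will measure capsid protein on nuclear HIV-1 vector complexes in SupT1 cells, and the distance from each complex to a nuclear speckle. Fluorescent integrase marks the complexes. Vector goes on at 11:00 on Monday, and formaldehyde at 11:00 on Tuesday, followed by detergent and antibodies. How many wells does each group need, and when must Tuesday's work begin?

Solution. The timetable assumes that antibody can reach a protein surrounded by partners. Wherever partners cover a target, its amount is underestimated. Here capsid corresponds to the lysines or METTL3, and the cover is known to be host CPSF6. Students would mistake coated capsids for lost ones.

The remedy must be established for each cell type. Either the competitor PF74 or methanol works in HeLa-derived cells, whereas SupT1 and primary CD4+ T cells require both. PF74 can also open capsids, expose DNA and drive complexes from speckles, so one well cannot supply both measurements.

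Allow at least two wells, and begin dosing at 09:00, one with 15 µM PF74 and one with DMSO. Start later if a shorter pulse proves effective. Attach cells with drug present, fix at 11:00, and give both wells ten minutes in ice-cold methanol. Compare spots per nucleus, because some labs see losses. Take capsid intensity from the PF74 well and speckle distances from the DMSO well.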